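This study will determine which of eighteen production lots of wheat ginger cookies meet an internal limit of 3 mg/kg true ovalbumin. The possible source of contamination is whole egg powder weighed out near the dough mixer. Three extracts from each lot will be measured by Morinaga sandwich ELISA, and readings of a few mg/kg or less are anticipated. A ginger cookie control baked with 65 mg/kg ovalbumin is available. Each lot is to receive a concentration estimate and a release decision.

Calibration will be centred on 3 mg/kg. The 65 mg/kg control will not supply a correction factor, because the kit recovers about four fifths at that level and only just above a third at trace levels. Using it would understate the lots by about half.

We will dose production dough with whole egg powder and bake it on the production schedule to obtain 1, 3 and 6 mg/kg references, plus an undosed blank. Assigned values will equal added ovalbumin mass over baked mass. Every extraction session will include this set.

Our initial conversion will be linear between adjacent references. A reading y between y1 and y2, with assigned values c1 and c2, becomes c1 + (y − y1)(c2 − c1)/(y2 − y1). An independently made 3 mg/kg batch will test its accuracy. Results under the lowest dosed reference will be reported as less than 1 mg/kg.

Lots reading above 3 mg/kg before correction will be rejected outright. The rest will await the reference results, and will be released only where their mean reading falls below the 3 mg/kg reference by more than the measurement uncertainty.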